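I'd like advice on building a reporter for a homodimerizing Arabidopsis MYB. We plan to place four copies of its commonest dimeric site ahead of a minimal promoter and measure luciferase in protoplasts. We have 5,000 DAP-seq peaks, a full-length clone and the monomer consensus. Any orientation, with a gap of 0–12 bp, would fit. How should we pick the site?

Choosing the commonest of several forms requires a method that sees them equally well. A detector modelled on one form tends to undercount the others, however abundant they are. Influenza subtyping shows this: primers that serve well for bird viruses fail on many strongly positive pig samples, probably owing to sequence mismatches.

If you simply paired up your consensus, it would be that primer set, dependable for well-separated halves but potentially blind to abutting ones. You might build your reporter around the runner-up.

In some MYB dimers with gaps of 0–1 bp, one half-site looks nothing like the monomer motif. So run high-throughput SELEX with your full-length protein and long random inserts. Build dimer matrices from enriched seeds and their single-mismatch neighbours, imposing no consensus. Scan real and shuffled peaks at p = 0.00001, and choose the most frequent enriched site. If it has an altered half, verify that changing that half's informative bases sharply lowers the count before ordering your construct.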